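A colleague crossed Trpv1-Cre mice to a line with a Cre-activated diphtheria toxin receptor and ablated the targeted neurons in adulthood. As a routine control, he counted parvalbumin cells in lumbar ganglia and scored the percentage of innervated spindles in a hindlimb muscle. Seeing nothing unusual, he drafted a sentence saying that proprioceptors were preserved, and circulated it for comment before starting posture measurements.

The sentence should be limited to limb proprioceptors for now. Those serving back muscles follow a different genetic program, and some express Trpv1 prenatally. Waiting until adulthood does not protect them, because constitutive Cre has already switched the receptor on for good.

His samples barely represent these cells. Overall loss is their share multiplied by the fraction killed, so eliminating half would remove about 5% of L3-L4 proprioceptors, compared with about 30% of mid-thoracic ones.

The main revision is to sample the trunk in ablated mice and littermates. He should count parvalbumin/Runx3 neurons per ganglion at T6-T9, and stain erector spinae for VGLUT1 and neurofilament, reporting absolute numbers of innervated spindles and tendon organs. He should also count VGLUT1 boutons on ChAT-labeled neurons in the median motor column, using the limb-supplying lateral column for comparison.

Lineage evidence shows that these neurons are at risk, without establishing how many die. If he finds a back-specific deficit, he cannot ascribe postural changes solely to lost pain or temperature sensation.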